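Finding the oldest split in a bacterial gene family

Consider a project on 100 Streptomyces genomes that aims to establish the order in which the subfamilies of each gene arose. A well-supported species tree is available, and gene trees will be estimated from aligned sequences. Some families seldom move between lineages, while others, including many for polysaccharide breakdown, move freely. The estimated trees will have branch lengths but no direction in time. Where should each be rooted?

Parsimonious reconciliation selects the root whose losses, duplications and transfers fit the species tree most cheaply. It is tempting to accept the default costs of 1/2/3, or to discount transfer where it is common. Both choices sacrifice accuracy. In simulated prokaryotic families, a higher transfer cost brings roots closer to the truth on average, even with very frequent transfer or erroneous gene trees. The costs to use are 1/2/5, although five is not an established optimum.

This adjustment has limited reach. Heavy transfer displaces roots toward the tips, and in real transfer-rich bacterial families the higher cost reduces that skew only slightly. The alternative is minimal ancestor deviation (MAD), which finds the root at which branch lengths depart least from a molecular clock. MAD becomes less accurate as lineages grow less clocklike.

The choice depends mainly on the amount of transfer. With few simulated events, tuned reconciliation beats MAD even on error-rich trees. With moderate transfer it loses on reconstructed trees, and with heavy transfer its advantage disappears altogether. For the Streptomyces project, reconcile families with few events at 1/2/5 and assign those with moderate or heavy transfer to MAD.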